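Sleep recordings of mutant worms are supposed to show whether a gene is needed for rest. For ceh-17, the distributed strain gives nearly normal totals because its genetic background covers up the defect. The shortfall emerges after crossing to wild type.

Egg counts in flies are supposed to show whether a mother's mutation harms her offspring. An inbred control stock may lose many embryos itself, making the mutant look unremarkable until heterozygous sisters are counted too. Both comparisons go wrong through something that came with the stock.

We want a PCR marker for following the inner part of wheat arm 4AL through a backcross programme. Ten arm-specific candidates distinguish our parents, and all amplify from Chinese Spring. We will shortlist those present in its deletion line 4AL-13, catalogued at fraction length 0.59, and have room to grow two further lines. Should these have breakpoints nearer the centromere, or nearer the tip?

The shortlist assumes that a familiar stock differs from normal only as advertised. Where that is untrue, a property of the stock is read as a property of the thing tested.

- The trusted worm strain and fly control correspond to 4AL-13.
- Their hidden backgrounds correspond to a small distal fragment that this line is known to retain.
- The false verdict of "no effect" corresponds to "near the centromere", which could leave breeders tracking the wrong region.
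- The outcrossed worms and sister flies correspond to independent deletion lines.

The match stops short of telling us which lines to add. Larger deletions promise finer placement, but a marker on the fragment would be absent from them, exactly as if it lay a little inside 0.59.

Choose the two broken nearer the tip, with one just beyond 0.59. Both must contain every truly proximal marker, so keep only candidates present in them and in 4AL-13. Check the lines' contents and order against the marker patterns, because catalogued fraction lengths guarantee neither. Before crossing, confirm the chosen marker's position on a genome assembly or genetic map.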